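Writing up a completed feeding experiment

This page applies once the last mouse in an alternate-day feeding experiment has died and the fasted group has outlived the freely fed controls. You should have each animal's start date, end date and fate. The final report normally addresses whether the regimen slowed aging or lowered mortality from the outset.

1. Present the Cox hazard ratio and survival curves first, because overall benefit can hold while its Gompertz breakdown changes between cohorts.
2. List baseline a and doubling time ln(2)/b jointly, with intervals, because their estimates compensate.
3. Leave a lone cohort unclassified, however significant. Its intervals ignore between-cohort variation.
4. Repeat independently, since how often classifications fail is unknown. Compare separately fitted slope effects by z = (Δb₁ − Δb₂)/√(SE₁² + SE₂²), and baselines similarly. Classify only effects that reappear with matching direction and similar size.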